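Dear colleague,

Someone surveying lizard blood would naturally assume that primers designed for the parasite Hepatozoon will reveal it. In mixed infections, however, one common pair prefers a related parasite. The relative supplies a clean sequence, and the intended target goes unrecorded.

Genome assemblers have their own blind spot. In bacteria with extreme GC content, those that start from short reads can omit whole gene clusters despite deep coverage, possibly through library bias or collapsed repeats. Both methods report some sequences much more readily than others.

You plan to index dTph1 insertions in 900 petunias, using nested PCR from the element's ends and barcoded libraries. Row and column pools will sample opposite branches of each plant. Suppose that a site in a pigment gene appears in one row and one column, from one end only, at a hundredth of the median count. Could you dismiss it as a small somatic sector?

That would treat yield from a mixed reaction as a measure of starting material. A template that copies poorly looks scarce however plentiful it was. Your faint junction may be the overlooked parasite or cluster, and dismissing it could cost you a heritable allele.

In maize Mutator pools, recovery differs enormously even between one insertion's two ends, probably owing to their repeat variants and flanks, yet each insertion behaves consistently across pools. I suspect the same in petunia. Measure end bias among sites found on both axes, and plot row against column counts, which should correlate.

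Then accept either junction, at any count above the background in unrelated pools, when both independently sampled branches show it. Keep your pigment candidate, and confirm inheritance in its seedlings.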